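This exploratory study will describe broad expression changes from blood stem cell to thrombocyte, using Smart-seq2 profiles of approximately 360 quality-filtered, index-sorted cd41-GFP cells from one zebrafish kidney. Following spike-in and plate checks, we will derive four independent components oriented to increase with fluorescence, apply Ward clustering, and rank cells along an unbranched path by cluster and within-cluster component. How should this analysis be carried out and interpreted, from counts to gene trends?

If these trends proved wrong despite clean spike-in and plate checks, I would look first at the ordering, which those checks never test. Another algorithm could shuffle neighbouring cells, but overturning broad trends would require exchanging whole early and late groups. That is unlikely when cd41-GFP rises strongly with maturation. Orienting components only chooses their arbitrary signs, although it means I cannot count agreement in direction with fluorescence as independent validation.

I would also wonder whether an erythroid or myeloid group had been forced onto the path, creating a false transient peak. A group large enough to distort broad trends should be recognisable from its markers, so ordinary cluster annotation covers this.

I would therefore proceed, filtering barely detected genes, normalising with endogenous size factors and log-transforming, while keeping spike-in ratios to track total mRNA separately. I would derive the four components from variable genes, inspect their loadings, apply Ward clustering and set aside clearly unrelated cells. Then I would order clusters by fluorescence and markers, rank cells by the relevant component, and fit smooth gene trends, checking the main ones against fluorescence alone.

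I expect progenitor genes such as myb, along with ribosomal and proliferation programmes, to decline overall as thrombocyte genes such as itga2b and gp1bb rise. I would read this as a sound description of broad differentiation in one kidney, with rank representing relative progress rather than elapsed time, and with fine ordering and cluster boundaries treated as approximate.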